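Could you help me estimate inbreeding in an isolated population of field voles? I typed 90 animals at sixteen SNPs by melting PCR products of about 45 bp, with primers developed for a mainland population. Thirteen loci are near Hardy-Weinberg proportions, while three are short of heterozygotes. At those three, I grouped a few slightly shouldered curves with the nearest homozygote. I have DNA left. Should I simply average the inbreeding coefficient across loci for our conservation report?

Check those three loci first, because averaging would turn any missed heterozygotes into apparent inbreeding. Your voles may carry variants beneath the primers. Even a mismatch at a 5' end can put one chromosome behind during PCR, leaving a heterozygote looking much like the homozygote for the well-matched allele.

Start by reopening the normalised and derivative curves for all sixteen loci. Rerun animals with any extra heterozygote shape, and suspend calls that remain odd.

For each suspect locus, sequence around 500 bp with flanking primers from a faintly shouldered animal, a clear heterozygote and a homozygote. Inspect the full length of both binding sites. Your existing products would show only primer sequence there. The 5' effect is thinly documented, so let sequencing establish the true genotypes.

Wherever a binding site varies, drop the assay or retype everyone by sequencing or with a validated redesign. Merely deleting odd animals would still remove heterozygotes selectively. For retained loci, run replicates and sequence each curve group, including apparent homozygotes, which can conceal complete dropout.

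Then calculate F = 1 - Ho/He, using observed and expected heterozygosity averaged over validated loci.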